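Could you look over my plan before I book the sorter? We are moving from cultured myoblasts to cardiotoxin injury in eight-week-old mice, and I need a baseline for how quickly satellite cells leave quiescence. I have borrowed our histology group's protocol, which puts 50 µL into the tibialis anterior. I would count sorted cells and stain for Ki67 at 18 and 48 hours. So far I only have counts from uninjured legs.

A baseline collected that way would probably make the cells look scarce and sluggish because of the injection itself. Cardiotoxin, like barium chloride, kills satellite cells along with fibres, and a large volume both deepens the loss and postpones division. Your histology colleagues would miss this, since the difference fades later in repair.

1. Reduce the volume to 10 µL, keeping the concentration fixed.
2. With anaesthesia and analgesia, deliver it lengthwise through a 30-gauge needle on a microsyringe, withdrawing over about ten seconds and pausing before you exit.
3. Pilot both time points beside uninjured mice. Divide cells per injured muscle by cells per uninjured muscle to get the fraction remaining.
4. Stain sections from several levels for Pax7 to distinguish real loss from poor extraction. If you find undamaged patches, correct your needle placement first.
5. Present absolute counts with every Ki67 percentage, remembering that Ki67 marks cycling and does not prove division.

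With barium chloride, even 10 µL costs about half the cells. Measure your own figure for cardiotoxin, because evidence on volume is limited and no optimum is established.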